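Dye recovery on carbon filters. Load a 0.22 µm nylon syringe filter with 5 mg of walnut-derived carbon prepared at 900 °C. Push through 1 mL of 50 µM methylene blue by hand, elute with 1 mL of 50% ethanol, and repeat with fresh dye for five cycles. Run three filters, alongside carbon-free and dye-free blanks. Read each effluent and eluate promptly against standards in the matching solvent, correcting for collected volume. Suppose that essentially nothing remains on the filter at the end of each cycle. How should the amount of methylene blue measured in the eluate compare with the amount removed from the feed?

Each cycle supplies 50 nmol of methylene blue, about 16 µg, or roughly 3 mg per gram of carbon. The amount removed is the feed amount minus that in the effluent. If essentially nothing stays on the filter, that material must leave in the eluate, so a discrepancy requires either chemical conversion or a measurement error.

Conversion deserves consideration because carbon prepared at 900 °C can mediate electron transfer, and reduction to the colourless leuco form or demethylation would lower the apparent recovery. A 10% shortfall would require about 5 nmol to be altered per cycle if capture is nearly complete. However, no reductant, strong oxidant or intense illumination is supplied, contact is brief, and any leuco dye tends to reoxidise in aerated solution. Binding is mainly through aromatic stacking and electrostatic attraction, which leave the molecule intact, and aqueous ethanol is a benign solvent for it. Appreciable conversion is therefore unlikely.

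The optical reading could also mislead, because methylene blue partly dimerises in water and is more monomeric in 50% ethanol. Using aqueous standards for both would distort the balance, but the solvent-matched standards address this, provided that samples are diluted into the calibrated range. Liquid retained in the filter can shift a little dye between fractions, but this should be a modest effect that largely evens out over successive cycles. The blanks reveal any contribution from nylon binding or carbon fines.

The amount measured in the eluate should therefore approximately equal the amount removed from the feed, giving recovery close to 100% in each of the five cycles, within volumetric and photometric error. For example, removal of 45 nmol should yield about 45 nmol of unchanged methylene blue in the eluate.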